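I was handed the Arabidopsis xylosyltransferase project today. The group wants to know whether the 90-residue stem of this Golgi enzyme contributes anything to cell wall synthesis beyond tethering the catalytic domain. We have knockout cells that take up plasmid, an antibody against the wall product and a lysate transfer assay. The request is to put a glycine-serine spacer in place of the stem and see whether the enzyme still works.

My first instinct is a 90-residue spacer, but what would its failure tell me? A helix advances about 1.5 Å per residue and an extended chain about 3.5 Å, so I could be changing geometry along with sequence. A spacer can fail by being too long, just as a tiny one can by being too short. I need several lengths in the first order.

I'll start by predicting the secondary structure. If the stem is mostly helical, I'll order 5, 50 and 90 residues and favor the middle one, at 50–60% of the native count. Another estimate is (1.5 × helical residues ÷ 3.5) + nonhelical residues, which would give 50 if 70 residues were helical. That formula is unvalidated and matches only maximum reach, since flexible chains coil. A disordered stem or one containing a folded domain might need a different starting point.

Next I'll express all three beside wild type in the knockout cells, measure wall product and divide lysate activity by enzyme abundance. I must count cleaved forms likely to hold the whole catalytic domain, or I could inflate specific activity.

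Then I'll image each against endoplasmic reticulum and Golgi markers. A weak construct stuck in the reticulum suggests a folding or trafficking problem that another length might fix.

My answer will come from the best spacer. If even one rescues fully, activity doesn't need the native sequence under these conditions, however badly the others do. If none does, I'll try lengths on either side of the best. I'll cross-check with single-helix deletions and a soluble stemless enzyme, which can work even when its anchored equivalent doesn't.

Finally, I'll test stability by cycloheximide chase and assembly by co-immunoprecipitating differently tagged copies, because an active enzyme could have lost either. Support for the intermediate length is narrow, so my own series has to decide, and rescue may be weaker at endogenous expression.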